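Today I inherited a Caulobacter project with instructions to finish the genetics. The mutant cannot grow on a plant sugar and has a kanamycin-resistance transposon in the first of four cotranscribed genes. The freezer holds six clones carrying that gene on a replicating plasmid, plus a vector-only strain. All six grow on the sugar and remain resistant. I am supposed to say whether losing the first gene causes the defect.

Growth like this can arise in two ways. The plasmid may simply supply the missing protein. It may also recombine with the chromosome and revive downstream genes that the transposon silenced. One crossover beyond the insertion would put the plasmid promoter and an intact gene ahead of them, leaving kanamycin resistance in place.

My vector-only strain has no matching sequence, so it cannot test this. Six agreeing clones are no protection either, because expression can return in every clone, even across independent transformations. The mechanism is inferred and its general frequency unknown, so I need to look directly.

I will grow wild type, mutant, vector control and rescued clones in a medium that supports all of them and induces the operon. From those same cultures I will measure sugar consumption and run RT-qPCR on genes two to four. Then I will test for integration by vector-to-chromosome junction PCR and for repair using chromosomal primers outside the cloned fragment.

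If sugar use returns while those genes stay silent, gene one suffices. If they are expressed again, I will make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and recheck expression.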